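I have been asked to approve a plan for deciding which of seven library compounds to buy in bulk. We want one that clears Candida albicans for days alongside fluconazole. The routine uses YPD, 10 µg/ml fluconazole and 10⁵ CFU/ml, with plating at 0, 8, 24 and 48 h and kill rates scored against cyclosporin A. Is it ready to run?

We want an effect to persist, yet we score it mostly while the challenge is new. Organisms already exposed often respond less than fresh ones, probably because they adapt. I think of flies, in which a few weak electrical shocks can apparently suppress the seizure that a stronger shock would otherwise cause.

My inoculum is the fresh subject, and the survivors are the experienced ones. A kill rate mainly describes the former, so we could spend the budget on a compound that the latter grow through.

The plan needs changing, since early killing doesn't tell me what lasts. Cyclosporin itself looks strong at 24 h and allows regrowth by 72 h, for reasons not established, while brefeldin A ties it early and holds counts at the detection limit. I'll add a 72 h sample, even for apparently cleared tubes, and a reference with fluconazole plus 15 µg/ml brefeldin. I'll plate washed cells, both 100 µl undiluted and a broad dilution series, and base the purchase on net log kill at 72 h.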